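A drop of bacterial virus can leave a cloudy patch on a bacterial lawn, yet no plaques when diluted. Plaques need repeated rounds of infection spreading through agar, so some bacteria that do multiply the virus get listed as non-hosts.

Similarly, staining shows the copper pump ATP7A mainly when it gathers in the cell's Golgi compartment. A plentiful but scattered variant looks absent. Both tests demand something beyond the property being judged.

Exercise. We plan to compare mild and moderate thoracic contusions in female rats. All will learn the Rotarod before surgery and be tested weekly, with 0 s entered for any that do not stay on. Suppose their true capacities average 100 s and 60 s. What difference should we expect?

Solution. This score also has a second requirement, and whatever fails it is counted as lacking the first. Ability corresponds to viral multiplication or protein abundance, and willingness to spreading or gathering.

Limited evidence suggests that a third to a half of injured rats may not try, despite training. If 40% refuse regardless of ability, the means become 60 s and 36 s. The gap shrinks from 40 s to 24 s amid greater scatter.

Record attempts separately from latency. Define an attempt beforehand as forepaw grasping with effort to stay on. Give 0 s to rats that try but cannot support themselves, and leave latency blank for those still refusing after two rested retries. Commit to averaging attempted trials, then repeating the analysis with refusals as zeros.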